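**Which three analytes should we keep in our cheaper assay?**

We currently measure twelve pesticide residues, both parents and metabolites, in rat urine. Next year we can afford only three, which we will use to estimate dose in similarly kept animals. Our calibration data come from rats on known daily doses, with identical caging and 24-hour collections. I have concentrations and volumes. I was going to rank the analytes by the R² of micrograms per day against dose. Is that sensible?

**Best answer**

Settle each analyte's measure before ranking, or you could discard a good marker. Micrograms per day can fit worse than plain concentration for most of such a panel. Your design probably evens out much of the dilution, and multiplying by volume adds collection error. Parents are particularly likely to be penalized. Polar metabolites may edge up by a few hundredths in R², or drop. There isn't much evidence behind those sizes, so test your data.

See first whether volume shifts with dose, since conversion would then change the signal too. Using detects, remove dose-group means from log concentration and log volume, then regress the concentration residuals on the volume residuals. Multiplication tightens log-scale scatter only if the slope is under −0.5.

Next, fit both measures in the same rats and bootstrap within dose groups for an interval on the R² difference. Rank each analyte on concentration unless amount is clearly better.

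Before choosing your three, confirm that they order the doses correctly and distinguish adjacent groups. A marker that plateaus cannot estimate high doses.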